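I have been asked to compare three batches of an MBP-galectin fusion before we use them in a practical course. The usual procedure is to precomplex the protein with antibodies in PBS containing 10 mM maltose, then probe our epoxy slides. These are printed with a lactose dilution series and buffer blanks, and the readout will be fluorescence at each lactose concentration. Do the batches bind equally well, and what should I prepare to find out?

The maltose makes me pause, because this is the format in which it fails to silence maltose-binding protein completely. With antibody-precomplexed fusions on epoxy slides, some tag signal survives on maltotriose and longer maltodextrins. If I were profiling specificity across a panel containing those sugars, I would use 10 mM maltotriose during binding and keep competitor in the washes.

But the only glycan I will read is lactose, and MBP does not bind lactose. The tag therefore has no ligand among my spots, and changing the competitor would gain me nothing. The existing buffer is fine.

What this job needs is a fair comparison. I will measure the protein concentration of each batch, bring all three to the same molarity, and use one antibody mix and one scanner setting throughout. After subtracting the buffer blanks, I can compare the signals across the lactose series, leaving out any spots that saturate the detector.

I will make up the PBS with 10 mM maltose as usual and run the batches side by side.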